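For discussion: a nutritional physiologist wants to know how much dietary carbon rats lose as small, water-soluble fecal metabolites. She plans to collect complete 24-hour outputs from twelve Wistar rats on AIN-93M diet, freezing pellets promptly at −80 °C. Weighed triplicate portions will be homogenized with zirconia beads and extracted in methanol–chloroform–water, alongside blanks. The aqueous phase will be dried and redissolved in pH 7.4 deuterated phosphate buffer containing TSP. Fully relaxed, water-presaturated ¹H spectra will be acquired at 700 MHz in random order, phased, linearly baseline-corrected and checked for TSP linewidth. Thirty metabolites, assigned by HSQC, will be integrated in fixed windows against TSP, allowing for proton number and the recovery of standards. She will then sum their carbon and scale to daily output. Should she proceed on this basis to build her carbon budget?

A carbon budget needs absolute amounts, so any step that removes material or adds signal matters. Drying is an obvious suspect, because acetate, propionate and butyrate can leave with the solvent. Near neutral pH, however, they are largely ionized, and the recovery correction should cover remaining losses when standards pass through the whole procedure. Residual methanol would add carbon only if counted as a metabolite. TSP can bind protein and inflate every result, but solvent extraction removes most protein and the linewidth check would reveal substantial binding. Full relaxation prevents unequal saturation between scans, while presaturation mainly affects avoidable peaks near water.

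The extraction also brings along much besides the thirty targets. The aqueous phase of feces can contain peptides, mucin fragments, oligosaccharides and bile salts, whose overlapping resonances form uneven humps beneath the sharp peaks. A linear baseline correction removes offset and tilt from the spectrum but leaves those humps. Each fixed window then credits everything inside it to one named compound, and converts that area using the compound's proton and carbon counts.

None of the stated checks catches this. Blanks lack fecal material, HSQC establishes identity without showing that a window is pure, and TSP sits in an empty region. Spike recovery can look excellent because the background cancels when unspiked signal is subtracted from spiked. The errors are mostly positive, so summing thirty accumulates them. Strong acetate signals may be little affected, whereas weak sugar and amino acid signals could be considerably overstated. Some background is real soluble carbon, but the windows sample it arbitrarily.

She should proceed with one change, replacing fixed-window integration with fitting of each metabolite's multiplets alongside an explicit broad background. This uses the same spectra and avoids the signal losses of a relaxation filter. The risk of overestimation under the present plan seems fairly strong, although its size is uncertain, and the fitted sum would defensibly represent fecal carbon in those thirty identified compounds.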